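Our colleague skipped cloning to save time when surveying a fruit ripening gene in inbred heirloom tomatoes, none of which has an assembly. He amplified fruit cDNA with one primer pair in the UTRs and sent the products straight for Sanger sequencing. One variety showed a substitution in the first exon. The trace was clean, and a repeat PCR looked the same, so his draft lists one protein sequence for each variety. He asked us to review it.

The traces establish which product dominates each tube, but the draft treats that as everything the plant expresses. Direct sequencing takes a majority vote much as clone counting does, and a minor product can disappear into the baseline. An inbred tomato could express duplicated first exons whose different 5′ UTRs make one transcript much easier to amplify. The repeat PCR would share that preference.

We recommend redoing every variety, including the unremarkable ones, with two non-overlapping 5′ UTR forward primers. One should lie near the start codon and the other farther upstream, each in its own reaction with the existing reverse primer. Future surveys should start this way.

He should compare the traces and clone any mixed products, retaining all sizes. If both reactions support one sequence, with no recurring alternative except splice variants, the entry can stand, although a divergent copy remains possible. Otherwise, he should sequence the genomic locus, including many kilobases upstream, and list every confirmed form by copy or allele. Calling either form predominant would require 5′ RACE from a shared exon.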